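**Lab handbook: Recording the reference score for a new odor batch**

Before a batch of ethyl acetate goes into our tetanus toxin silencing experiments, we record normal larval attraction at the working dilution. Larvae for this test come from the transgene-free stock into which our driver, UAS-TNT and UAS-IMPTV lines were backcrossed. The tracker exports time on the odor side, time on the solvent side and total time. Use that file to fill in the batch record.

1. Confirm the genotype. Larvae expressing inactive toxin (IMPTV) can respond at a level between non-expressing and silenced animals, which would understate normal attraction. This stock has no transgenes, so that concern does not apply.
2. Calculate (odor time − solvent time)/total time and average within each plate, because plates are the independent replicates.
3. Enter the mean across plates and its confidence interval as normal attraction. No adjustment or extra group is needed, since these larvae express neither toxin and share the experimental background.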